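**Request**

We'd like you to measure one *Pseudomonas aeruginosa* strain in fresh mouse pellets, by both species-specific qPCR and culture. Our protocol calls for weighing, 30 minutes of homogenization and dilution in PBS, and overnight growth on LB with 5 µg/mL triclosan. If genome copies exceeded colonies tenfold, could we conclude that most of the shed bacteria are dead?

**Reply**

Only one of your measurements asks cells to perform after a period without food, and deprivation can shape behaviour well after it ends. Fat from fasted rats, for example, fails to show a usual hormone response even in standard culture medium.

Your buffer step could likewise depress the colony count while leaving the DNA signal intact, making living bacteria look dead.

You couldn't draw that conclusion. By an unknown mechanism, half an hour in PBS can keep viable *P. aeruginosa* from growing on LB-triclosan, and some strains are undercounted up to twentyfold in feces. We suggest plating several dilutions of the same homogenates on Vogel–Bonner minimal agar without triclosan, alongside uninoculated pellets, and comparing those counts with your qPCR.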